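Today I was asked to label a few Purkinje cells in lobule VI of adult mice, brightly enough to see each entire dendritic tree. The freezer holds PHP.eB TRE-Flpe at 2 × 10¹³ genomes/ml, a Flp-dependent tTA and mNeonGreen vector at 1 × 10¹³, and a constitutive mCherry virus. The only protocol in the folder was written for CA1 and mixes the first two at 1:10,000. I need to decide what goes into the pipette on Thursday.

I cannot assume that an infected cell will glow. The driver must leak enough Flpe to recombine an amplifier and trigger feedback, which depends on copy number, promoter activity and TRE leakiness. Purkinje cells want about 1:30, so the folder's recipe would leave me some 300-fold short of driver.

My titres differ, so I must work in genomes. The ratio is (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). Using 1 µl of twentyfold-diluted driver with 3 µl of amplifier gives 1:30, and I will add 1 µl of twofold-diluted mCherry virus. Driver dilutions of 6.7-fold and 67-fold give flanking ratios of 1:10 and 1:100. I need those, with replicates, because the cerebellar evidence is slim.

The amplifier stays concentrated throughout, since losing genomes per cell cuts activation nonlinearly.

I will inject 250 nl, wait three weeks and look without immunostaining. If mCherry is plentiful but green Purkinje cells are missing, I will raise the driver. If mCherry is faint, I will investigate delivery and tropism first.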